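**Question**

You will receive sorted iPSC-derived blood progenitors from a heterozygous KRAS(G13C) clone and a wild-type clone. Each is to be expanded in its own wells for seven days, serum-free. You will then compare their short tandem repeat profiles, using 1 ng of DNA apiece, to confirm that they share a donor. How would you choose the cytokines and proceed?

**Model answer**

Two genotypes will be compared after culture, and a common medium may serve one poorly. Certain fungal mutants, for example, look almost sterile on standard plates but fruit better on deep, unsealed agar, probably owing to aeration.

Here, mutants can survive and cycle better in SCF plus FLT3L, yet be outnumbered with IL-3 despite raised BCL-xL in the survivors. Findings are inconsistent between laboratories, so a growth study would have to test this.

To mislead, however, the effect needs a readout that depends on performance. A clone's donor profile is the same whether it expands well or badly, and a few hundred cells supply enough DNA. Use the usual SCF, TPO, FLT3L and IL-3 cocktail for both, extract DNA, and compare the profiles.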